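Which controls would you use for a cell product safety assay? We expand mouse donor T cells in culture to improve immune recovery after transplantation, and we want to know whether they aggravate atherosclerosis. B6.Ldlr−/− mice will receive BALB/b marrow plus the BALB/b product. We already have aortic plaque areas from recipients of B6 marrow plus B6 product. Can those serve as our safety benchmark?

That benchmark could pass a harmful product. BALB/b marrow brings an atherosclerosis-resistant background that can apparently more than offset alloreactivity, so plaques may stay below the B6 level even when T cells worsen them.

Judge safety by subtracting mean plaque after BALB/b marrow alone from that after BALB/b marrow plus product. Use B6 marrow with and without product only to ask whether harm requires mismatch. Labs report conflicting outcomes, and cultured cells may behave differently, so check that your assay detects an increase with fresh BALB/b splenic T cells.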